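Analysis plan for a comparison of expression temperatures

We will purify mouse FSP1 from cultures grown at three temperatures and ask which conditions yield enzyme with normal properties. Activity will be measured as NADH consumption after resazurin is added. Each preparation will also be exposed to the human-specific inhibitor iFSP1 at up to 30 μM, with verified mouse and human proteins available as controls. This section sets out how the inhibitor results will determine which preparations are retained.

Each preparation will be judged against full iFSP1 dose-response curves for verified mouse and human FSP1, measured in the same assay. Requiring resistance would exclude sound protein, because iFSP1 inhibits both purified enzymes in this assay, with IC50 values near 13 μM for mouse and 0.3 μM for human. We therefore expect substantial inhibition of every preparation at 30 μM.

Initial slopes will be normalized to DMSO and fitted against log dose across three independent runs, with all mouse samples at one enzyme concentration. Preparations that track the mouse reference within run-to-run variation will be retained.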